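A final filtration is supposed to keep contaminants out of a stock of baculovirus, a vehicle for carrying genes and proteins into cultured cells. But it can also slash protein delivery, probably by tearing the loose envelope, while the gene-based titre barely moves. So purification can cost you a fragile component, and your quality check may never notice.

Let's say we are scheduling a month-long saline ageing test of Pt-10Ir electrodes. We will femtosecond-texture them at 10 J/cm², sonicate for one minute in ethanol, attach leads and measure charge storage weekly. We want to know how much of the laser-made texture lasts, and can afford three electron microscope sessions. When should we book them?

You might say at the start, middle and end of the soak. But our own purification comes before all three. The bath is our filter, the finest structures are our cargo, and a picture of surviving pillars is our reassuring titre. We would underestimate what the laser made, and so overestimate the fraction that lasts.

Sixty seconds of that sonication can tear out pieces 5–10 µm across, leaving a rich-looking surface with less charge storage and capacitance. Switch to a CO₂-snow jet, which gives about the same stability and generally better performance. Because even snow takes pieces up to 2–4 µm, book your first session before any cleaning, your second straight after spraying and your third after ageing. Return to identical locations each time, at 1,000×, 5,000× and 20,000×.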